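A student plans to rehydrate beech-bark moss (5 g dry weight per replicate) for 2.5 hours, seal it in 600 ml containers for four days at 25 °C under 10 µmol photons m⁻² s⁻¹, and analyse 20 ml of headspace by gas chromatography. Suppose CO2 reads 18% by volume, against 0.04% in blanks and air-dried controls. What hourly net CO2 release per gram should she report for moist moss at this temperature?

Start with the arithmetic. Taking the headspace as roughly 600 ml, a rise to 18% represents about 108 ml of CO2. At 24.5 litres per mole, this is 4.4 mmol. Dividing by 5 g and 96 hours gives about 9 µmol, or 0.4 mg, per gram per hour.

That figure describes moist moss in ordinary air only if the rate stayed reasonably steady while the gas accumulated. Could the enclosure itself have changed the rate? A small rise in CO2 would hardly affect respiration, but 18% is 450 times the starting level, enough to acidify cells and inhibit metabolism. Respiration also uses about one O2 for each CO2 released, so oxygen will have fallen from 21% to roughly 3%, and lower still inside wet clumps. Respiration probably slowed, and some CO2 may have come from fermentation. The dim light allows only a little photosynthesis, which clearly did not keep the atmosphere near normal. Neither the blanks nor the dry controls experienced these conditions, so they cannot correct for them.

The four-day average therefore probably understates the early rate. It also blends any burst of respiration after rewetting with later stress and microbial growth. A single endpoint cannot separate these phases or show when the rate changed.

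She should repeat the measurement with freshly aerated containers, sampling several times over the first 30 to 60 minutes and using the initial linear slope. Even the average rate found here would add roughly 1,900 ppm per hour, so the signal will be ample, and she could use less moss to keep CO2 nearer ambient.

She has no valid rate to report for moist moss under normal conditions. The value of about 9 µmol per gram per hour is only an average for a container that became severely CO2-rich and oxygen-poor, and the rate she wants needs a short incubation.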